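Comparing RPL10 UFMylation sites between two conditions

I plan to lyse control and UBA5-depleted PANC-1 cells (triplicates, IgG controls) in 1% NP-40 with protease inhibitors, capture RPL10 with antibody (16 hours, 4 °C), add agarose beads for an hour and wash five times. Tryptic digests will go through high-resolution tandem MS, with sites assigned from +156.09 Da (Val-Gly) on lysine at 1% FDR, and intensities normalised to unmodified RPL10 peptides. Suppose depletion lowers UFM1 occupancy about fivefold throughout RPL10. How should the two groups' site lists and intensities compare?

I'll start with what trypsin does besides leaving Val-Gly on modified lysines. RPL10 is rich in lysine and arginine, and cleavage at neighbouring basic residues is often incomplete, leaving peptides with an extra arginine. Arginine adds 156.101 Da, against 156.090 Da for Val-Gly. That gap is only about 7 ppm on a 1,500 Da peptide, within common search tolerances. An unmodified peptide with arginine beside a lysine can therefore pass as UFMylated, with most fragments matching. A global 1% FDR won't protect me from nearly correct matches concentrated in a tiny modified subset.

Would these rival real sites? I'd expect UFM1 occupancy of roughly a few percent at most, while missed cleavage at adjacent basic residues can reach tens of percent, so they easily could.

Then I consider the lysis. NP-40 leaves enzymes active, and ordinary inhibitor cocktails don't reliably block the cysteine proteases that remove UFM1. Sixteen hours, even cold, could strip much of the real modification. Equal fractional loss would preserve the fivefold ratio, but would push true sites towards the detection limit while leaving the impostors intact.

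So I expect the lists to look more alike than the biology warrants, with shared false sites whose normalised intensities are near 1:1. Any true sites that survive should fall about fivefold or vanish from the depleted list. I wouldn't read unchanged sites as resistant to UBA5 depletion. I'd add about 20 mM N-ethylmaleimide at lysis, shorten the capture, and search again allowing more missed cleavages, with recalibrated precursor errors within 2 to 3 ppm. I'd reject Val-Gly on a peptide's C-terminal lysine, where modification should have blocked trypsin, and confirm arginine-flanked candidates with synthetic peptides or a second protease.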